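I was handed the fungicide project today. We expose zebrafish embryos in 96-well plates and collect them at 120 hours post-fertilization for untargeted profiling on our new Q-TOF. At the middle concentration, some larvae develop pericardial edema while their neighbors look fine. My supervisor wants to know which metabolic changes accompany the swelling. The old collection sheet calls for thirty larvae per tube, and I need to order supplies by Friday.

Thirty per tube would average swollen fish with healthy ones, erasing the contrast I need. I probably don't need that biomass, since one larva can match ten in quality-filtered features on a sensitive instrument. I'll score each larva, freeze it alone and extract it in 500 µL of 80% isopropanol, running 8–12 per condition with both appearances represented. Only my quality-control reference gets pooled. Labs disagree about coverage, so I'll first compare one, two and ten larvae here, and abandon singles only if they clearly lose features or metabolites I need.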